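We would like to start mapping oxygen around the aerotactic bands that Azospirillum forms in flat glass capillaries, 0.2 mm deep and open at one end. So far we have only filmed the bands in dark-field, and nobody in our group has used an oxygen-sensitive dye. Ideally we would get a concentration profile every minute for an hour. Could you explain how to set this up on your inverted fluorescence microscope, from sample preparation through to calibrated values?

I'd mix oxygen-sensing nanoparticles into the culture and use ratio imaging. Choose a platinum porphyrin such as PtTFPP with a built-in reference dye, which corrects for uneven illumination and probe concentration. Azospirillum bands sit at only a few micromolar oxygen, where cheaper soluble ruthenium dyes barely respond. A palladium porphyrin resolves that range better still, but loses the aerated end.

Prepare cells as usual and start with about 0.1 mg/mL particles, increasing until the aerated signal is several times background. Check in dark-field that swimming and band position match a probe-free control. Fill the capillary, keeping your usual air interface, and fix it to a slide with the sealed end free of bubbles.

Use a 4x or 10x objective focused at mid-depth, with both meniscus and band in view. PtTFPP needs excitation near 400 nm and emission near 650 nm, so check the filters for both dyes beforehand. Each minute, take sensor, reference and transmitted-light or dark-field images. Start at 100 to 200 ms with low power and 2 × 2 binning, shuttering between frames. Set the exposure on your oxygen-free standard, which is brightest, then keep it fixed.

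Calibrate in identical capillaries at the same temperature, using air-saturated medium (about 250 µM at 25 °C) and medium with fresh 1% sodium sulfite for zero. Add standards equilibrated with roughly 1% and 5% oxygen if possible, since the response often curves. Subtract probe-free backgrounds and divide sensor by reference to get R. Fit R0/R = 1 + K[O2], where R0 is the oxygen-free ratio, or use a two-site model if it curves. Average across the central width of the capillary and plot oxygen against distance from the meniscus.

Run a cell-free capillary for the full hour first, and reduce the light if its ratio drifts by more than about 2%. In real runs, the region well behind the band should become nearly anoxic, giving you a handy check on your zero. If oxygen seems to rise again there, focus on the capillary floor. Oxygen-starved cells may stop swimming and settle, dimming the sensor from below and mimicking oxygen. Azospirillum may not do this, and the ratio should cancel much of the dimming, but well-mixed standards won't reliably correct the rest. If you find such a layer, mask it in each frame using the transmitted-light image, and report it as inferred anoxic provided oxygen falls to about zero at its edge.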